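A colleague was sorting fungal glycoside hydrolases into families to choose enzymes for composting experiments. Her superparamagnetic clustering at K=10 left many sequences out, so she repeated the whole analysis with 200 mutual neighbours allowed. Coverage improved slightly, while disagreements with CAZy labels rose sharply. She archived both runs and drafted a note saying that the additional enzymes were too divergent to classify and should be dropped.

Those totals cannot justify dropping them. A denser graph also disturbs previously classified enzymes, which may contribute most new disagreements while the additions are largely sound. That pattern is not established for every dataset, so she should count disagreements separately for retained, added and lost enzymes.

She should then work upward through K=2, 6, 20, 64 and all neighbours. Each round should permanently record clusters that melt without subdividing, passing on just one central representative apiece alongside the unplaced enzymes. Divergent enzymes can then find families without upsetting earlier assignments.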